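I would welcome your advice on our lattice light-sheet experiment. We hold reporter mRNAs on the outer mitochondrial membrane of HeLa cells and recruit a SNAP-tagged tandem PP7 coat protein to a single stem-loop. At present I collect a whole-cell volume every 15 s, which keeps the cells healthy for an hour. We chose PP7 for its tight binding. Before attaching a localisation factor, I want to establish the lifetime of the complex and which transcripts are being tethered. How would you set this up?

Give up whole-cell volumes for the lifetime measurement and image one plane or a thin slab about three times a second. Tight binding in a tube does not prevent PP7 coat protein from leaving its loop within seconds in a cell. The loop then refills, so two bright volumes 15 s apart say little about whether one molecule stayed.

Titrate the SNAP dye until single molecules are well separated, expose for about 100 ms, and fit visit durations with almost no gap linking, allowing for missed brief events and truncated tracks. Only count endings where the RNA is still in focus. These are departures if dwell holds steady across laser powers and shrinks with a weaker loop. A mean near 3.6 s is a starting guess from a different anchor and cell line, so tune the interval to a tenth of your own value.

To identify tethered transcripts, label heavily and image the slab every 2 s for 5 min. Require one colocalisation lasting at least 8 s, and check chance overlap with a loopless reporter. Expect your localisation factor to be present intermittently too.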